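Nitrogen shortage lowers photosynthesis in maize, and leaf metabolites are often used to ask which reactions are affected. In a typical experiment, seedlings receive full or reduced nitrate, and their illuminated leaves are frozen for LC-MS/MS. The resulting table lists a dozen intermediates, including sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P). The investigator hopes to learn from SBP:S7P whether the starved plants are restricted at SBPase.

First establish how much SBP belongs to the cycle. In maize, an inactive pool or an indistinguishable compound can inflate it severalfold, undetected by standards. Supply ¹³CO₂ under growth conditions, sampling for an hour, and find each metabolite's unlabelled fraction, m₀, at the plateau, corrected for natural abundance. Multiply each amount by 1 − m₀ before forming the ratio, and report the original too. This assumes that only the active pool labels, and does so completely. Label both treatments, since nitrogen's effect on the bias is untested. Lacking such data, accept only conclusions that survive omitting SBP.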